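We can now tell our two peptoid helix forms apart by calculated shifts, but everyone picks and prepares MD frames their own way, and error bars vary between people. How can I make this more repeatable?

Put the whole route from trajectory to shifts into one version-controlled script with a shared settings file, so nobody picks frames by hand.

I'd start with three independent runs per helix form, discard equilibration, and take 30 to 50 evenly spaced frames from each. Fix the torsion ranges defining each form, reimaging, solvent treatment, optimisation, DFT level and referencing. If that costs too much, cluster the frames and weight by population. With few frames, try continuum solvent alone, since explicit solvent frozen differently in each adds scatter. That may not hold for your peptoids, so compare the spread both ways.

Agree on one error bar, such as the standard error across run means, since mixing standard deviations and standard errors could explain much of the variation.

Save frame numbers and software versions with each result, and keep a small test case that everyone must reproduce. Finally, confirm that the forms still separate on fresh runs.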